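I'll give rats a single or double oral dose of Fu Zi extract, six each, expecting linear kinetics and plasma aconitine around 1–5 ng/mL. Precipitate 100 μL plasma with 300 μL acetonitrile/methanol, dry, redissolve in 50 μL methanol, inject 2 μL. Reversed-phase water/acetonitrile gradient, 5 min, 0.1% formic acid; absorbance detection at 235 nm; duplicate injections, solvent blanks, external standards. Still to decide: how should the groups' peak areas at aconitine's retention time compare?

Absorbance detection depends on how much chromophore passes through the flow cell. Aconitine's benzoyl ester absorbs moderately at 235 nm, giving a detection limit of roughly a nanogram on column. This preparation concentrates plasma twofold at best, so 1–5 ng/mL becomes 2–10 ng/mL, and 2 μL delivers only 4–20 pg. That is roughly 50 to 250 times too little, and doubling the dose will not close the gap.

The groups' peak areas therefore will not show the twofold difference that linear kinetics predicts. Aconitine will be lost in the baseline in both. Any peak at its retention time will come from plasma or other extract components, which separate poorly in a 5 min gradient. Endogenous peaks would look similar between groups, while an extract component could rise with dose and mislead. Solvent blanks and external standards would reveal neither.

Switch to LC–MS/MS (positive electrospray, m/z 646 → 586), with an internal standard, blank plasma and plasma calibrators down to about 0.1 ng/mL. Linear kinetics should then give about twice the aconitine response at matched times.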